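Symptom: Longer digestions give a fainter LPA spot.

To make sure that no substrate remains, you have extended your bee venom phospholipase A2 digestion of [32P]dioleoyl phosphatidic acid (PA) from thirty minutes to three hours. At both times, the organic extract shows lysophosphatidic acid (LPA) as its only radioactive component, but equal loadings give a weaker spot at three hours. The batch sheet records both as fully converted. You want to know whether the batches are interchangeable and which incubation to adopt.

A 32P image shows only lipids that still carry their phosphate. Commercial bee venom enzyme can remove that phosphate from LPA, sending the label into the aqueous layer and leaving invisible monoolein in the extract. Both batches can therefore look pure while differing in yield and composition. A contaminating phosphatase is suspected but has not been isolated, and the evidence comes from qualitative work with a PA analogue. Check your lot as follows.

1. Sample a small digest at intervals up to three hours, alongside a tube without enzyme. If available, include PA labelled in the glycerol or sn-1 chain to follow monoolein directly.

2. Count the input and both layers at each time. Distinguish aqueous phosphate from unextracted LPA by chromatography or butanol re-extraction. This is the deciding step, because poor extraction also weakens the spot.

3. Work out f = (phosphate counts with enzyme − phosphate counts without enzyme) / input counts. Provided all PA has passed through LPA, one mole gives 1 − f moles of LPA, f of monoolein and one of oleic acid, before extraction losses.

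4. Develop a second plate in roughly 60:40:1 hexane/diethyl ether/acetic acid, since phospholipid solvents bunch neutral lipids at the front. Stain with primuline and compare with monoglyceride, diglyceride and fatty acid standards. Diglyceride points to dephosphorylation of PA as well.

5. If monoolein builds up, adopt the shortest incubation that consumes the PA, reduce the enzyme or buy a purer grade. Where composition matters, recover LPA by preparative TLC and restain a sample. An oleic acid control will not cover monoolein in later assays.

6. Measure each batch's LPA by phosphate assay, or from its counts divided by the starting PA's decay-corrected specific activity, which dephosphorylation leaves unchanged.

Mark both batches as crude LPA with fatty acid and possible monoglyceride until phosphate release and monoglyceride both prove negligible.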